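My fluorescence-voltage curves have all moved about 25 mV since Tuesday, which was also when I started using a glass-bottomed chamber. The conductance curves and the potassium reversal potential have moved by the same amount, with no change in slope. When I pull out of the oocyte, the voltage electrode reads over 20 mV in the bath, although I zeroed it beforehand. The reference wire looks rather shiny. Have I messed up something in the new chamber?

The chamber is probably fine, but your reference wire has likely lost its chloride coating, perhaps scraped off during the move. Bare silver drifts, and equal shifts in all three measurements, with a matching offset on withdrawal, point to a voltage error.

Clean the wire with fine abrasive paper, soak it in household bleach for 15 to 30 minutes until dull grey, and rinse well, or fit a sintered Ag/AgCl pellet. Treat both bath electrodes if you have two. Then zero in the bath and watch for ten minutes with perfusion running. It should hold within 1 to 2 mV.

If it still drifts, rechloride the voltage electrode's wire and use a fresh pipette. If the reading changes with bath level, check that the reference stays submerged in the new chamber and that no solution touches its solder joint. A 3 M KCl agar bridge is worth adding, especially if you use low-chloride solutions.

Since Tuesday's change has left the slopes intact, those are still usable. You can approximately correct midpoints using each oocyte's withdrawal offset or reversal potential shift, but repeat any that matter, since you don't know when the drift occurred. From now on, log the offset after every oocyte and reject recordings beyond about 5 mV.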